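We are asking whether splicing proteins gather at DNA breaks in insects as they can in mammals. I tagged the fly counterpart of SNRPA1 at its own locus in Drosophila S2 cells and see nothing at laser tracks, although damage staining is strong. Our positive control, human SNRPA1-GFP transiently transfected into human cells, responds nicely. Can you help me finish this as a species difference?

Calling this a species difference could credit evolution with an effect of expression level. Your transfected control probably has surplus protein, whereas the fly protein may be almost fully committed to splicing. Human SNRPA1-GFP itself barely responds when expressed at low levels in U2OS cells.

First make the comparison fair. Overexpress the fly fusion, obtain low-expressing human cells, and plot the response against pre-laser nuclear brightness in each species.

Next, try freeing protein in your knock-in. Start with an hour of 50 μM DRB or, separately, 100 nM spliceostatin A, alongside solvent controls. Confirm that these doses inhibit transcription and splicing in S2 cells.

Record from the moment of damage. Your readout is the track's fold change divided by the nucleus's fold change, after background subtraction. Undamaged regions define the noise, and GFP alone should not accumulate.

Stripes after overexpression and both treatments would suggest that the fly protein can bind but is normally occupied. That explanation comes from one human protein, so check that the drugs also accelerate photobleaching recovery in undamaged fly nuclei.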